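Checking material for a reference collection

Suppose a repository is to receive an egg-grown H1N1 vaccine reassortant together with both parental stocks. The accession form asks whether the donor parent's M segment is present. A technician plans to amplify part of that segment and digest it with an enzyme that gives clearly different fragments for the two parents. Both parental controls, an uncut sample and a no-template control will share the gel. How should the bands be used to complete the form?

The usual approach is to match the stock's restriction pattern to a parent's, and its flaw is that a match does not establish purity or an unchanged sequence. Among egg-grown influenza A vaccine reassortants, sequencing occasionally reveals both parental versions of a segment that a digest assigned to one. Nearly all also carry amino acid changes. Anyone explaining a phenotype by a segment must therefore sequence the tested stock and confirm the association in verified clones.

This form asks only about presence, which a properly controlled digest is enough to establish. The donor's M segment would still be present if a second version accompanied it, and it would still be donor-derived if it carried a substitution.

Proceed with the gel as planned. Confirm that the no-template lane is empty, that the uncut product has the expected size, and that each parent gives its predicted fragments. If a control fails, repeat the assay. If the controls pass and the stock shows the donor's diagnostic bands, enter "donor M segment present by RFLP" on the form.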